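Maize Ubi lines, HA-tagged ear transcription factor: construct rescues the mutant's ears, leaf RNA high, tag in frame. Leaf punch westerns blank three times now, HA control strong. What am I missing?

You're probably sampling the wrong tissue. Rescue shows that functional protein is made, but even with Ubi and high RNA, a transcription factor can be degraded in leaves while accumulating where its native gene is active.

Try immature ears about 2 to 10 mm long, which are also rich in nuclei and have little Rubisco. Grind 50 to 100 mg frozen, heat directly in two to three volumes of 2x SDS sample buffer, and run beside nontransgenic ears. Mild buffers can leave chromatin-bound factors in the pellet, so include leaf extracted the same way. A band in both points to your old extraction, while a band only in ears points to tissue abundance.

If both are blank, enrich nuclei or do an anti-HA IP from about a gram of tissue with protease inhibitors. These can't recover protein degraded before harvest, so to test turnover, treat living leaf protoplasts from your line with 50 µM MG132 or DMSO alone and extract at zero, two and four hours. A band only with MG132 suggests proteasomal degradation. If everything stays blank, suspect that the tag is being cleaved off, which would still allow rescue. An antibody against the factor, or tagging the other end, gets around that.

If you only need lines for phenotyping, carry on, provided rescue tracks with the transgene in independent events. For ChIP or pulldowns, establish that the tag is present first.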